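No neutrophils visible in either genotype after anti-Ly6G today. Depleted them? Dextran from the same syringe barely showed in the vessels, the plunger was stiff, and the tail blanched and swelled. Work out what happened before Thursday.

The injection almost certainly missed the vein. A stiff plunger and a blanched, swollen tail mean that the dose went into the surrounding tissue, and the faint dextran confirms that little reached the blood. Depletion wouldn't explain missing dextran, and it is unlikely this quickly at a labelling dose. Today's session says nothing about either genotype.

For Thursday, warm the tail in water at about 40 °C for a minute, then enter a lateral vein at a shallow angle with a fresh 29 or 30 gauge needle, bevel up. Test with a little saline, ideally through a catheter. It should run in freely and clear the vein. If there is resistance or blanching, stop and move towards the base or switch sides. Retro-orbital injection of up to 150 µl under anaesthesia is a good fallback if your protocol covers it.

Confirm that the vessels are bright within a minute before looking for cells. If they are bright but neutrophils are still absent, check the antibody and detection channel by staining a drop of blood. Any count for depletion should use CD11b, Ly6C and scatter, because injected antibody masks Ly6G.

Check today's tails daily for darkening or ulceration. Use fresh mice on Thursday if you can, since the misplaced antibody may still be absorbed slowly.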